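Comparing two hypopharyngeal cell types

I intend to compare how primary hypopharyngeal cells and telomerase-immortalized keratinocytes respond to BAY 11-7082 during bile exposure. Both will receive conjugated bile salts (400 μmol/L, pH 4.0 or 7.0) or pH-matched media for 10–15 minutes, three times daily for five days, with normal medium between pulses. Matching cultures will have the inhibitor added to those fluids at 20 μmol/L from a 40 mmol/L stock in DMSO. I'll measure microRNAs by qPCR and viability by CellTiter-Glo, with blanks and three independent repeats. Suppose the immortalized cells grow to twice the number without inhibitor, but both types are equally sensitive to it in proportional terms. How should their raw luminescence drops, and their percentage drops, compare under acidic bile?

We can follow the signal from the cells that remain attached after fifteen pulses, through their ATP, to the light released at lysis. Dead or detached cells leave with the medium changes, and cells that were never produced contribute nothing. Our drop therefore combines killing, detachment and slower growth. Acidic bile could remove so many cells that both readings approach the blank, but that would require near-total loss, and we are supposing that measurable populations grow without inhibitor. We just need each type's own acidic-bile culture as its reference.

Could something else in the treatment alter the light? Diluting 40 mmol/L to 20 μmol/L leaves 0.05% DMSO, which should do very little in such short pulses. Acid, bile and free inhibitor leave when we restore normal medium, so little reaches the luciferase reaction.

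The conversion from cells to ATP matters more. Primary and immortalized cells can differ in size and metabolism, so twice the cells need not give exactly twice the light. To erase the expected difference, however, each immortalized cell would have to hold only half as much ATP, and we have no particular reason to expect that. A constant difference in ATP per cell also cancels when we calculate percentages within each type.

So we expect the immortalized cells to show roughly twice the raw luminescence drop, with the same percentage drop, assuming similar ATP per cell and readings in the linear range. For illustration, if blank-subtracted signals under acidic bile are 100,000 for primary cells and 200,000 for immortalized cells, a 40% effect leaves 60,000 and 120,000. The raw losses are 40,000 and 80,000, yet sensitivity is identical. We should compare the percentages, since the larger raw loss simply reflects having more cells to lose.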